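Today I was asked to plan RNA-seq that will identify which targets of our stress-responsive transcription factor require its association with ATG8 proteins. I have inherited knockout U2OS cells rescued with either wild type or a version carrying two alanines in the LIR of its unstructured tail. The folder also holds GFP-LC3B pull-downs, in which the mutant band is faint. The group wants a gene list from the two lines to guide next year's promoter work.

My gene list will only mean something if these lines differ in ATG8 binding generally, and so far I know about LC3B alone. The mutant might still hold most of the family and work normally. I would then label dependent genes as independent, however deeply I sequenced.

Before ordering libraries, I will delete the core plus its C-terminal flank, roughly −1 to +8 from the aromatic residue. That construct, the alanine version and wild type all go against GFP fusions of LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2, with free GFP as background. I need good nuclear extracts, and I will correct each recovery for input and captured bait.

The comparison will rest on whichever mutant loses every partner that wild type binds while keeping normal levels, location and turnover. If both qualify, I prefer the substitutions. I will sequence both anyway to see whether expression follows binding. Since a deletion could alter transcription for unrelated reasons, I will also verify DNA binding and retest key targets after individual paralog knockdowns.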